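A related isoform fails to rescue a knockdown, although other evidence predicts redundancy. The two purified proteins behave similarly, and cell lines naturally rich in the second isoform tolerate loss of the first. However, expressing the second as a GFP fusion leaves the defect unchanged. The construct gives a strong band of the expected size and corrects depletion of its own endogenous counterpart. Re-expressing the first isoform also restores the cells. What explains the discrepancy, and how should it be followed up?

I'd suspect the GFP tag first, with dose a close second. A tag can reduce activity or access to partners, leaving enough function for an isoform's own job but too little for its relative's. The two successful rescues argue against an off-target effect or a dead construct, but they don't clear the tag.

1. Repeat the rescue with the untagged second isoform, using a separate fluorescent marker from the same vector. Run the fusion alongside and compare levels by blot, so dose isn't mistaken for a tag effect. Tags are often harmless, so this comparison is how you tell. If untagged protein rescues, it can substitute at that level.

2. Measure the dose. The second isoform may do the first one's job less efficiently. A strong band doesn't establish that it reaches the level in tolerant lines, and may come from a minority of bright cells. Blot your transfected cells beside the tolerant lines with an antibody to the second isoform, using the purified proteins as standards to compare isoform amounts. Then score rescue against GFP intensity in single cells. Recovery only in bright cells supports a quantitative difference, and sorting or a stronger promoter should fix it. Also confirm that the first isoform's siRNA doesn't reduce the fusion.

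3. The tolerant lines may supply something yours lack, such as an adaptor or modification, or may bypass the pathway entirely. Deplete each isoform alone and both together in one of those lines. A defect only after double depletion supports redundancy there. No defect suggests their tolerance has another cause, provided depletion is thorough.

4. The isoforms may have distinct cellular roles. Similar behavior in a tube says little about targeting or partners. Compare their localization in depleted cells, then swap the most divergent regions to find what transfers rescue.

I'd begin with a titration of tagged and untagged second isoform, with the first isoform as the positive control and expression established before knockdown. If untagged protein rescues its own depletion but still fails here at or above the level in tolerant lines, conclude that it can't replace the first for this function in these cells, and move to chimeras.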